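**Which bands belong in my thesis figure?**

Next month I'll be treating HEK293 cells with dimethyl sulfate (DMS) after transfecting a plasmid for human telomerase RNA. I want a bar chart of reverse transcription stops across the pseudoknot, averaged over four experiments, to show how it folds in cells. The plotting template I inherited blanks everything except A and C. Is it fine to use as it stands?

**Best answer:** Change it to show uridines that repeatedly exceed your untreated lane. These can coincide with pseudouridines, which probably react more readily with DMS, so blanking them loses a clue. Not every lab finds the same thing, so test yours with the carbodiimide CMCT.

Compare DMS-free cellular RNA with and without CMCT, plus a CMCT-treated unmodified transcript, using alkaline stripping and then primer extension. Stops exclusive to the treated cellular sample are probable pseudouridines.

Meanwhile, plot those bars as "possible pseudouridine" and base your folding argument on A and C.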